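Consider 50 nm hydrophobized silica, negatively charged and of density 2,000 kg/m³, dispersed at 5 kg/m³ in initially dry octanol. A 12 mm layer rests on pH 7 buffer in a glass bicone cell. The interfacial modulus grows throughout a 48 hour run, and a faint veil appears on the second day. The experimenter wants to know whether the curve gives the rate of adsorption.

A bicone senses both attached and resting material, so we must count what falls. Stokes' law, v = Δρgd²/(18η), with density difference Δρ, diameter d and viscosity η, predicts only about 20 micrometers daily. However, water entering octanol appears to promote aggregates, which fall much faster. Presaturation would only supply that water sooner.

The loss must therefore be measured. Track haze and supernatant concentration for 48 hours in dry, partly wet and saturated octanol, and dry octanol over buffer, each 12 mm deep in glass.

A concentration loss Δc from depth H deposits mass ΔcH per area. One monolayer holds about 0.6ρd, where ρ is particle density. Dividing gives N ≈ ΔcH/(0.6ρd), so a 10% loss here would mean 100 layers.

If water promotes settling, start dry and interpret only data preceding appreciable deposition. Because this evidence is indirect, also compare pendant drop tension with a blank at several pH values, ideally including positive particles. A decrease without impurities supports adsorption. Unchanged tension, haze and no plateau indicate probable sedimentation, although sparse adsorption remains possible.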